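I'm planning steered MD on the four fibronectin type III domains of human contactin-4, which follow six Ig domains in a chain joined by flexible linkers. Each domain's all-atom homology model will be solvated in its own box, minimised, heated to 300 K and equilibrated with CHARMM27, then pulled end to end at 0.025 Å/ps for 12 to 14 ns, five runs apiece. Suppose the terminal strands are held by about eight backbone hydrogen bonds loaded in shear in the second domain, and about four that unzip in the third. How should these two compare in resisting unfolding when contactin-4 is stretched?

The quantity to follow is tension, which passes along the linkers, enters a domain through its terminal strands and crosses the hydrogen bonds holding those strands to the fold. In the second domain, about eight bonds in shear share that load and must fail nearly together, producing a high force peak. In the third, the load concentrates on the leading bond of a zipper, so the four bonds can fail one at a time at much lower force.

One concern is that neighbouring domains could divert the load or stabilise a strand in ways that an isolated model omits. To reverse the ranking, however, an interface would have to supply several strong, load-bearing contacts or hold the third domain in a shear orientation. Flexible linkers make that unlikely. They let each domain align along its own termini, as in the simulation, and domains in series carry essentially the same tension. Neighbours may shift the peak heights modestly, but should not erase the difference.

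Between the bonds and the recorded force, some load also goes into solvent drag, and fast pulling leaves little time for thermally assisted rupture. Both effects raise the peaks above those expected under slow stretching. The domains are similar in size and pulled identically, though, and both bond number and geometry favour the same one. Nor should the decisive event be left out of the record, since 300 to 350 Å of travel approaches the full length of a roughly 100-residue domain.

The second domain should therefore resist unfolding more strongly, showing a pronounced early peak, while the third should peel open through smaller peaks and usually yield first when contactin-4 is stretched. The separate simulations are suitable for that ranking, although the absolute forces apply only at this pulling speed and need not be in a two-to-one ratio.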